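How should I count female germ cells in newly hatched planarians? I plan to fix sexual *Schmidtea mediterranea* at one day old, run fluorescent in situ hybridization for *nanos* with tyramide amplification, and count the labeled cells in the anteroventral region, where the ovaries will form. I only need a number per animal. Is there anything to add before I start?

**Best answer:** Your age and region matter. In day-old hatchlings, about 60% of anteroventral *nanos*+ cells have no detectable *piwi-1*, a germ cell and neoblast marker, so *nanos* alone gives roughly 2.5 times the double-positive count. Are the extras germ cells? My bet is that they aren't.

Costain several day-old animals, confirming that neoblasts at the same depth show clear *piwi-1*. Don't swap in *klf4l*, which misses nearly half of the female double positives. If many cells lack *piwi-1*, start by counting double positives and list the rest separately as unidentified.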